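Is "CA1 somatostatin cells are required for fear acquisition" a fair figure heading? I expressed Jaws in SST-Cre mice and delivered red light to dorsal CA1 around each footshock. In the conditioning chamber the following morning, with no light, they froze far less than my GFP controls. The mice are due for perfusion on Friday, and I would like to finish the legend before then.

**Best answer:** Postpone the perfusion. Your mice may hold a memory that surfaces when those cells are silenced again, so low laser-off freezing cannot establish failed acquisition.

Run two minutes off, three on at training settings, and two off, without shocks, in both a novel chamber and the original, counterbalancing order. Somatostatin silencing can evoke freezing somewhere unfamiliar, whereas other manipulations may need the original chamber. A reversible rise in either, absent in GFP controls and Jaws mice shocked without light, means a memory formed. Findings differ across labs, so check yours.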